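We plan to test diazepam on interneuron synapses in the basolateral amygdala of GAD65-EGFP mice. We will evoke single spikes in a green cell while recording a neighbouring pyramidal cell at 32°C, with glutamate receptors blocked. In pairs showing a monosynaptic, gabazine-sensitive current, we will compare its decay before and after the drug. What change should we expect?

Choosing cells by a reporter validated in cortex gives me pause, since markers can cover other populations elsewhere. CD66c, read as a sign of myeloid commitment in marrow, is widespread on fetal liver blood progenitors. In your nucleus, roughly a third of green cells seem to be principal neurons, which distorts averages whenever colour alone admits a cell to the dataset.

Your measurement, though, requires a direct GABA-A connection. A glutamatergic cell cannot supply one, and with glutamate receptors blocked it cannot recruit an interneuron to do so. Every analysed pair therefore has a GABAergic presynaptic cell.

Go ahead as planned. At benzodiazepine-sensitive synapses, expect slower decay, and compare each pair with its own baseline.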